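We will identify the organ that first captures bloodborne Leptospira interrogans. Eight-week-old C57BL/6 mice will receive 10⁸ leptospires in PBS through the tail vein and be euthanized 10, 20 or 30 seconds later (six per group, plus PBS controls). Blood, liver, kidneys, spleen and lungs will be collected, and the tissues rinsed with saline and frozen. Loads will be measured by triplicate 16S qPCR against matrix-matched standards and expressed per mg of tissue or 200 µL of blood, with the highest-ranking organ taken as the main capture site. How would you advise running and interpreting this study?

The organs are rinsed but not perfused, and they are collected only 10 to 30 seconds after injection. Rinsing removes surface blood and leaves the blood inside the vessels, and qPCR cannot distinguish a captured leptospire from one that is passing through.

At these times that is a large problem. A mouse has roughly 1.5 mL of blood, so 10⁸ organisms give roughly 70,000 per µL once mixed. Blood makes up very roughly 10 to 30% of the weight of these organs, which would contribute about 7,000 to 20,000 organisms per mg without any capture. For comparison, a liver of about 1 g that had captured a tenth of the dose would hold about 10,000 captured organisms per mg. The background is thus as large as the signal, and it differs between organs. The lungs are especially likely to be overstated, because they are rich in blood and receive the whole tail vein bolus first. PBS controls and matrix-matched standards do not correct for this.

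As designed, the ranking would largely reflect blood content and the position of the bolus, so the top organ could not be called the main capture site.

I would perfuse both the pulmonary and systemic circulations before collection, and add later points, such as 2, 5 and 10 minutes, since euthanasia and perfusion take longer than your present intervals. The spleen flushes poorly, so co-inject a marker that stays in the blood, such as labelled red cells, and use it to subtract the blood contribution in each organ. That correction becomes reliable only once the bolus has mixed. Report whole-organ loads as a percentage of the dose alongside the per mg values, since a small organ can rank first per mg while capturing little. The main early capture site is the organ whose corrected share rises most as blood counts fall. To resolve the first seconds, use intravital imaging to see which leptospires actually stop.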